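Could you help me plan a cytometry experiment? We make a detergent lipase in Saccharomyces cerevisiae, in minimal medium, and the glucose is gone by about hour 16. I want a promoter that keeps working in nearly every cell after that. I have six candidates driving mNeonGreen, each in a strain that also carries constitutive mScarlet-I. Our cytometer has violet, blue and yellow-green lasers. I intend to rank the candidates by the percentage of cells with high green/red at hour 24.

Rebuild the candidates to drive mScarlet-I, and normalize to forward scatter. When glucose runs out, some cells can become strongly acidic while their neighbors stay closer to neutral. Your two proteins have similar commonly quoted pKa values, but the values reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. At pH 5, expect roughly 30% of the green and 90% of the red to remain. Even a perfectly uniform promoter could appear to fail in part of the culture.

I would proceed as follows.

1. Put mScarlet-I behind each candidate in a strain without the red reference. Confirm that each responds to a known stimulus, since changing the fluorophore can change performance.
2. Add pHluorin2 to these strains. Leave out mNeonGreen, because their spectra overlap.
3. Grow constitutive mNeonGreen and mScarlet-I controls alongside them.
4. Sample about four and eight hours after glucose exhaustion, which means hours 20 and 24.
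5. Exclude doublets and budding cells, then divide each cell's red fluorescence height by its forward-scatter height (FSC-H).
6. Check that constitutive red correlates with FSC-H and that its red/FSC-H has one peak. If constitutive green splits, a matching split in your old strains is no evidence of promoter failure.
7. Divide violet-excited by blue-excited pHluorin2 emission, and fit a two-component Gaussian mixture. The lower group is the acidic one.
8. Rank the promoters by the level and uniformity of red/FSC-H, comparing the two pH groups for each candidate. Pursue only differences that survive this readout.

Dividing your present ratios by a control median will not rescue them, because only some cells are affected. Reversing the colors and keeping the ratio would make those cells read falsely high.

Bear in mind that size captures only part of general expression, and that the pH groups also differ in growth. The dimming figures are estimates, so let your controls show how large the effect is in your cultures.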